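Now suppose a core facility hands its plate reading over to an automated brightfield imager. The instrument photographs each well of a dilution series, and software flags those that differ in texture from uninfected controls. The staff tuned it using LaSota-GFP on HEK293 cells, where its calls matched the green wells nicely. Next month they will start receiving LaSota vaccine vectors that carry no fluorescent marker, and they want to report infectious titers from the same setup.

A camera needs visible damage just as your eye does. Vaccine constructs may leave HEK293 with only scattered round cells, so software tuned on the reporter can miss infected wells and report low titers. DF-1 may offer nothing to photograph. Start instead with adherent Vero in serum-free VP-SFM plus trypsin, and image on days 4 and 7. Tune the software on aggregates and broken monolayers caused by the actual vaccine, against mocks given equal trypsin. Evidence across constructs is sparse, so compare cells and media in triplicate for each new vector.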